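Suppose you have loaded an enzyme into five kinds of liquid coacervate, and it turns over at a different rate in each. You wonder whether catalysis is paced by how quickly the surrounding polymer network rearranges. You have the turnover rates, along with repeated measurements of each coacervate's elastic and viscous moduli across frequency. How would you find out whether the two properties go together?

Nearly everyone starts by plotting turnover against one over the frequency where the moduli cross. But imagine two modes of equal viscosity, with conformational motion at 5 milliseconds and network reconfiguration at 100. The crossing gives about 5.5 milliseconds. Now make the network twice as slow, and the crossing barely moves! Once the fast-to-slow viscosity ratio passes roughly one quarter, your horizontal axis mainly reports the fast motion, and a real relationship could vanish.

So build that axis from a two-mode fit. Write G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], with ω in radians per second. Fit them together on a logarithmic scale, using one set of nonnegative viscosities and times, and try several starting values. Let residuals and an information criterion tell you whether one mode would do.

Take the slower time, check that you measured frequencies around its reciprocal, and bootstrap your replicates for error bars. Then plot turnover against that time. Remember that its molecular meaning is inferred, and that a correlation alone won't establish the mechanism.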